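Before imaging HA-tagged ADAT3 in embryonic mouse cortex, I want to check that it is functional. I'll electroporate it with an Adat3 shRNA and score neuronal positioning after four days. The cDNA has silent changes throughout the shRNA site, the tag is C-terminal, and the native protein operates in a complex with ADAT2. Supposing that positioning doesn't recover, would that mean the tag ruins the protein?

Best answer: The usual suspect would be silencing of your own construct, but the recoded site takes care of that. I would look instead at your adding a lone subunit of a two-part machine. Such proteins can depend on their companions to stay soluble, so making more of one need not yield more working complex. Untagged ADAT3 also fails to rescue by itself, probably because the neuron's ADAT2 cannot stabilise the added protein. You could end up rejecting a harmless tag, and then doubting the shRNA when the untagged version does no better.

Co-express ADAT2, even though you haven't knocked it down, from a promoter active in the same neurons at the same stage. Get untagged ADAT3 plus ADAT2 to restore positioning first, comparing it with both knockdown and non-targeting controls. Then swap in the tagged version at a comparable protein level. Failure there would implicate the tag, whereas failure without added ADAT2 convicts neither the tag nor the shRNA.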